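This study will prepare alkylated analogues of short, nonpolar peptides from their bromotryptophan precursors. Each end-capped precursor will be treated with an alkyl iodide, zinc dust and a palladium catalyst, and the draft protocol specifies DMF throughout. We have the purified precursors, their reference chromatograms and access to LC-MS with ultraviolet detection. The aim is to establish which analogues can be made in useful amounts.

We will first check that each precursor dissolves at reaction concentration, and move any that dissolve poorly in DMF to 3:2 DMF/DMSO. Otherwise, a workable analogue could be rejected because its poorly dissolved precursor stalled and lost bromine. DMF will remain the major component, since neat DMSO supports coupling but tends to give less product. These proportions have little testing behind them, so we will also try 3:1 where material permits, holding the iodide loading constant.

Reactions will use anhydrous, degassed solvent, 4.4 equivalents of acid-washed, dried zinc, 10 mol% Pd(amphos)2Cl2 and four equivalents of iodide. They will be stirred vigorously under argon at 40 °C for 24–48 hours.

The primary outcome will be the product's share of the peptide peak area at 220 nm. Remaining bromide and debrominated peptide, 78 Da below the bromine-79 precursor, will be reported separately, because conversion conceals bromine loss. Runs well short of 80–90% product, or above 10% debromination, will prompt checks of solubility and dryness. NMR will confirm purity after HPLC.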